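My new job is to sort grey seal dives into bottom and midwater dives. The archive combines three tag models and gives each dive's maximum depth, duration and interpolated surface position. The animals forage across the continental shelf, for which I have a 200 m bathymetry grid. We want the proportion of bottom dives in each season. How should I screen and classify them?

It's tempting to begin by deleting the physically impossible. But the behaviour I want takes place at the very edge of the possible, and I only know that edge approximately. Wherever that holds, modest errors can make real events look impossible.

A seal on the seabed, placed slightly too far up a slope, will seem to be underground. Its midwater dives will pass. Deletion would make me underestimate bottom diving.

Aggregated marine occurrence records give me a warning. Cutting those deeper than their pixel can remove about half of the ones with depths, largely on the shelf, and leave a set only about 5% benthic, probably for this reason. Labs disagree on how generally that holds, and I can't assume it for tags, so I'll try a random sample first.

I'll screen coarsely for dives reported below 500 m but located on the shallow side of that contour. In occurrence data this may remove only 0.3%, so it gets its own line in my report. Then I'll calculate d, the dive depth minus the seafloor depth, and take a tolerance t from the tags' depth accuracy. Dives with d below −t are midwater, those within ±t are bottom, and those above t are flagged and kept unclassified. I'll report that third group by season and tag model, and show how the proportions move as t changes.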